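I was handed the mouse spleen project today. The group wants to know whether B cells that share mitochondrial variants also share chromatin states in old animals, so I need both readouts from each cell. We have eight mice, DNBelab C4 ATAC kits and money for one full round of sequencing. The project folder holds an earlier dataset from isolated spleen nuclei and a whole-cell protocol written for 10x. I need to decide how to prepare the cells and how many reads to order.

Isolating nuclei would throw away most of the mitochondrial DNA (mtDNA), so I need fixed whole cells. My biggest decision is the fixative. The 10x protocol uses formaldehyde, which on C4 would probably give me only one or two mitochondrial fragments in ten. With cold methanol I can hope for about half, along with stronger enrichment at transcription start sites. The idea that crosslinks get in the polymerase's way is still a hypothesis, but I will choose methanol before fiddling with formaldehyde concentrations or buying reads.

I will set the centrifuge to 4°C and 5 minutes throughout. Washed splenocytes go into 1 mL of precooled absolute methanol and sit on ice for 10 minutes. I spin at 300 × g, gently take them up in 1 mL of cold PBS, and repeat the spin.

Next they get 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, with no Tween-20 or digitonin. I add 1 mL of wash buffer, which is that mixture minus NP-40 at pH 7.4, spin at 400 × g, and do two further washes. Finally I resuspend in PBS with 1% BSA, count using DAPI, and start tagmentation.

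This recipe has had little independent testing, so I want a pilot. Its peaks should agree well with our nuclei data at matched depth, with roughly a quarter to a third of insertions in peaks. I will also mix human and mouse cells, looking for mitochondrial contamination below 1% and around 2% mixed droplets.

With nuclear mtDNA copies masked in the reference, the pilot supplies my budget. For 100× coverage, mapped pairs per cell = 100 × 16,299 / (mtDNA fraction × usable bases per pair × nonduplicate fraction). I must still get several thousand unique nuclear fragments per cell, and I won't trust very rare variants without a sensitive second assay.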